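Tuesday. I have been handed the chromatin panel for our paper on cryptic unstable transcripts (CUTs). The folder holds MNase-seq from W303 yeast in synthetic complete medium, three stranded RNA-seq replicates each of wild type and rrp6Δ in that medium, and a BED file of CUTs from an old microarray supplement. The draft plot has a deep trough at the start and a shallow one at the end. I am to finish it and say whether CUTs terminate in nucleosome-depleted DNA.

The natural first move is to smooth the average of every row and report both troughs. But that shallow trough could be a weak feature of all CUTs or a strong feature of a few misfiled transcripts. Stable RNAs have 3′ depletion, and if even a fifth of my rows are of that kind, they could explain it. I need to see which rows actually accumulate without Rrp6.

I will express coverage per ten million mapped reads, average the triplicates, and take (rrp6Δ + 1)/(wild type + 1) base by base on the appropriate strand. Rows holding at roughly twofold or above count as confirmed. I will also try 1.5 and 2.5 to see whether the answer moves.

There is time for fresh calls too. I will segment the ratio with a hidden Markov model that prefers long runs, then remove snRNAs, snoRNAs, rRNAs and artefacts such as marker differences. Lacking RT-PCR, I will start by joining same-strand pieces within 450 bp. Anything below 100 nucleotides or in the lowest third of nonzero mutant coverage goes. An overlap covering 25% of either interval counts as a match to the old file.

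Next I will compare coverage and fold change for passes and failures. Plenty of reads with no increase argues against membership, although another nuclease could still degrade that RNA. Too few reads settle nothing.

The deciding figure has separate curves for all rows, confirmed rows and unconfirmed rows, plus mRNAs and stable noncoding RNAs, over unscaled 500 bp windows at both ends. If the trough follows the unconfirmed rows, I cannot assign it to CUTs. If confirmed rows keep it, I will look at adjacent genes and MNase bias.

Before writing, I will check independently mapped ends and, if available, another strain. Ragged ends can smear a trough, so a flat confirmed curve earns only the words "no well-defined 3′ depleted region".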